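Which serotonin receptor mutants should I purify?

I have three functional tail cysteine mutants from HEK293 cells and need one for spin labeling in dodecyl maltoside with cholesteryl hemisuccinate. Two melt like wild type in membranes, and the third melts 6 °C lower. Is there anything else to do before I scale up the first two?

Purify all three and wild type at small scale into your final detergent, matching ligand and cholesteryl hemisuccinate. Heat near 40 °C, chill timed aliquots, and rank by background-subtracted activity divided by its starting value.

Losing a palmitoylated cysteine can look harmless in membranes yet badly destabilize purified receptor, while your apparent loser may purify almost as stable as wild type. How often rankings reverse is unknown, so check yours.

Membrane melts cannot locate palmitate either. Find it by tandem mass spectrometry without reduction or alkylation (+238.23 Da), and keep that cysteine.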